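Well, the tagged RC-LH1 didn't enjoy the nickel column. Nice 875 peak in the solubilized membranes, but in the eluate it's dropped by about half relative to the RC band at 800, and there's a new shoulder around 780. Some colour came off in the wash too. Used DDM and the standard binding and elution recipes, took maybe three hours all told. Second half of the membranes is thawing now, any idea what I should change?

My best bet is that imidazole and detergent washing are stripping LH1, releasing bacteriochlorophyll (your 780 shoulder).

1. Bind and wash with at most 5 mM imidazole. Elute with about 150 mM at pH 8 and desalt immediately.
2. Use 0.02 to 0.03% DDM and about five column volumes of wash to limit lipid loss.
3. Work at 4 °C in dim light.

Before loading, compare spectra of aliquots held for 30 minutes in your old elution buffer with and without imidazole, against an untreated control. Losing 875 only with imidazole implicates it, while loss in both suggests detergent or salt. If neither changes, suspect column washing.

Keep some material back. If a small trial column still fails, use a 10 to 35% sucrose gradient overnight, then DEAE if needed.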